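Dear colleague,

Parental hamster cells are meant to show how much delivery occurs when particles aimed at the human receptor EGFR have no target. Yet the targeting antibody probably recognises the hamster's own receptor too. Some supposedly nonspecific delivery can be blocked with free antibody, so the background is overestimated.

The yeast X-33 has a similar job, as a wild-type reference for growth. But it inherits a faulty histidine-making enzyme from its mutagenized ancestry. Without added histidine it grows slowly, and the experimenter records the stock's handicap as the species' top speed.

In both, something that came with the material gets read as a result. Now consider your proposal.

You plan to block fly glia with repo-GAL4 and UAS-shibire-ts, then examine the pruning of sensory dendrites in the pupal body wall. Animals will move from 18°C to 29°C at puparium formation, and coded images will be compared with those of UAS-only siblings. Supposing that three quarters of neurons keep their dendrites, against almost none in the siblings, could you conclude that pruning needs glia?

Your driver is trusted just as those cells and that yeast are, and only your experimental animals inherit it. If it slows pruning by itself, you will overstate the need for glia. Unlike the yeast, it offers no identified defect to correct with a supplement, so you must measure its contribution.

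For dendrites this is only a suspicion. At the neuromuscular junction, however, repo-GAL4 alone can leave 50–70% of junctions undismantled at 7 h at 29°C, while UAS-only animals look nearly normal. The cause is unknown. A similar baseline would explain most of your result.

Please cross the driver to your background strain in the first round, and shift those offspring with the other two genotypes. Subtract the higher control proportion from the experimental one. If the driver alone retains many dendrites, backcross it or choose another glial driver, testing that alone too.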